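Nerves in a mouse's tongue can lose a protein whose gene was supposedly deleted only in astrocytes. The deleting line, Aldh1l1-CreERT2, relies on a marker that the nerves' Schwann cells also express, so effects arising in them may be ascribed to other glia.

Likewise, purchased mice may harbour Staphylococcus aureus of the same sequence type as an experimental inoculum. Residents are then scored as successful colonisers, and typing more animals by the same method only repeats the error. Each identifier is less exclusive than assumed.

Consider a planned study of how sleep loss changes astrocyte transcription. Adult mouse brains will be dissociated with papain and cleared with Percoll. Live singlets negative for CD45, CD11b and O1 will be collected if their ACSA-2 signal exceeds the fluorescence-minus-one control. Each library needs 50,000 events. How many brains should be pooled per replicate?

The calculation assumes that everything bearing the label is the wanted cell. When other populations share it, the target is overcounted, and replication cannot remove the bias. Here dim ACSA-2 events, like the Schwann cells and resident bacteria, swell the total. The study would budget too few brains for its astrocytes, and could mistake shifts in composition for responses to sleep loss.

ACSA-2-intermediate events add neuronal as well as endothelial RNA despite this gating. Poor neuronal survival is no safeguard, possibly because fragments travel with astrocyte membrane attached. No general percentage is available, so run a pilot. Separate high from intermediate events with the help of their different scatter, and verify by qPCR that Snap25 and Pecam1 are very low in the high fraction. Divide 50,000 by the high-only yield per brain, round up, and collect only that fraction in both groups.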